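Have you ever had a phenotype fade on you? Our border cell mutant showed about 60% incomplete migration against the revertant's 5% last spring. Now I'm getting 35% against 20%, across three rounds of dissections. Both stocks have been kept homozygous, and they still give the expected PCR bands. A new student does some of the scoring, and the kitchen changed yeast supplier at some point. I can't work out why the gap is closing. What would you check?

I'd check scoring and staging first. Your mutant has improved while your control has worsened, and inconsistent classification could produce both. Fading is common in homozygous stocks, but it wouldn't by itself explain the revertant reaching 20%.

1. Have the student and the original scorer read the same coded slides, including last spring's slides or images if you have them. If the scorers disagree, you have your cause. Including late stage 9 chambers inflates the control's failures, while a generous definition of arrival hides mild mutant delays. Score only stage 10, with the oocyte filling half the chamber, and record the fraction of the distance migrated.

2. Rule out mixed stocks, which would also pull the numbers together. Genotype about 20 single flies per stock with separate assays for each allele, since pooled PCR or a favored short product can conceal a mixture. Results split by female are another clue, with some looking mutant and others normal. If they are mixed, restart from genotyped single pairs.

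3. Test for accumulated modifiers by crossing both lines to a deficiency or independent null and scoring the daughters. If the gap reopens, background is the likely cause, although a weak allele will also look stronger over a deficiency. Recover an old balanced copy, or backcross both lines to one stock for five or six generations, and keep the mutant balanced from then on.

4. Compare the two yeasts side by side if you can still get the old one, since poorly fed females give fewer healthy stage 10 chambers. Either way, use females three to five days old, kept with males on fresh yeast paste for two days, and check that the incubator really holds 25°C.

Do the rescoring and genotyping this week while the crosses develop. For the next comparison, score at least 100 chambers from ten or more females per genotype in each of three rounds. If the gap stays small, test the gene independently by rescue or border cell RNAi before relying on the original 60%.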